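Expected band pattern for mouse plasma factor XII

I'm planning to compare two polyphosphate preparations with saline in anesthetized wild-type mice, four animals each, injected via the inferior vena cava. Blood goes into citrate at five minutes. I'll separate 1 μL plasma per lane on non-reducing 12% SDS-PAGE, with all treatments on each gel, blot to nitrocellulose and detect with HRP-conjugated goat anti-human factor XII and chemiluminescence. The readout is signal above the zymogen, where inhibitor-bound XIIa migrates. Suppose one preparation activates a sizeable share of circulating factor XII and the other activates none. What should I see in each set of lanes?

Factor XII circulates as a single chain of about 80 kDa. Activation cuts it into two chains that remain joined by a disulfide, so free α-XIIa runs with the zymogen on a non-reducing gel. What moves it is capture by serpins, mainly C1 inhibitor, which form covalent complexes that survive SDS. Capture takes place over minutes, so your sampling time allows complexes to accumulate.

The antibody was raised against human protein, but the mouse sequence is similar enough that a polyclonal should recognize it. One microliter of plasma supplies roughly 20–40 ng, comfortably within reach of chemiluminescence, and the zymogen band in the saline lanes will confirm recognition.

**Saline:** Expect one main band near 80 kDa, with little specific signal above it.

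**Inactive preparation:** These lanes should look like saline, including any faint background bands.

**Activating preparation:** Expect new signal at roughly 160–200 kDa from XIIa bound to C1 inhibitor, possibly with weaker complexes such as XIIa–antithrombin near 140 kDa. On a 12% gel these will crowd near the top and may appear as one broad band. The 80 kDa band should weaken somewhat but persist, since it contains both remaining zymogen and free XIIa.

The four mice given the active preparation should therefore stand out from the other eight by their upper bands, with some variation in intensity between animals.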